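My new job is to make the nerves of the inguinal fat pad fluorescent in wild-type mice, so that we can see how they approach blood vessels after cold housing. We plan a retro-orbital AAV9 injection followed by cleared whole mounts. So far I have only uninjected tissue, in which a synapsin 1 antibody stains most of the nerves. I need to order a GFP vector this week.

Most people would order hSyn1-GFP to keep the adipocytes dark, and my synapsin stain seems to support that. But a short promoter fragment need not behave like the native gene. With systemic AAV9 in this depot, hSyn1 can label just a few axons and miss both the tyrosine hydroxylase (TH) and CGRP classes. Anti-GFP would not bring them back, so I could end up describing an unrepresentative handful.

I will order AAV9-EF1α-GFP instead. It reaches both classes with less non-neuronal signal than CAG. Each mouse will receive 1e12 vector genomes, and I will collect tissue after four weeks. Specificity can come from co-staining for GFP, TH and CGRP and measuring segments away from labelled cells. I must remember that some sensory fibres also contain TH.

The evidence is qualitative and laboratories disagree, so a pilot with saline controls comes before the cold housing. I will score the GFP-positive fraction of each class in bundles, beside vessels and among adipocytes. If either class is missing, I will revisit the promoter or capsid.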